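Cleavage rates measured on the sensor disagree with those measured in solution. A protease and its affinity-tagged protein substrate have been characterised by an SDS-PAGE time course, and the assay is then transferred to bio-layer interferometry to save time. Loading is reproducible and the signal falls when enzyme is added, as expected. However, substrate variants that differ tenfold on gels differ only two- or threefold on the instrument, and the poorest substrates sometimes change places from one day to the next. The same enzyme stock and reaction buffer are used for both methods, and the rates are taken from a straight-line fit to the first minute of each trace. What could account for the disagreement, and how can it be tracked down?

Most likely the sensor is limited by something other than cleavage chemistry. Enzyme must diffuse to a densely loaded surface, where it can rebind and cut neighbouring molecules, so good substrates approach a common ceiling. Reduce loading to a quarter or less and compare two shaking speeds. Faster cleavage with faster shaking indicates transport limitation, while a wider spread between variants at low loading implicates surface density.

The one-minute line could produce the same compression. If a good substrate is largely consumed within 20 seconds, the fit badly underestimates its initial rate. Check this first, since it needs no new experiments: refit the first 10 to 20 percent of the fall, or fit an exponential with a plateau to the whole trace. Choose an enzyme concentration that gives the best substrate a half-life of a few minutes, and confirm that the rate scales with enzyme.

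The poor substrates probably change places because their signal is comparable to drift and tag dissociation. This background also adds to every rate, narrowing the ratios. Subtract a loaded, buffer-only reference for each variant, let baselines settle, and give slow variants longer runs or more enzyme. If loss is substantial, switch to biotinylated substrate on streptavidin. Enzyme binding can also mask the fall, especially if the protease shares the substrate's tag, so test inactive enzyme or a non-cleavable substrate.

For the next run, take a good, a middling and a poor variant at two loadings and three enzyme concentrations, with references and a gel time course that day. Compare rate constants divided by enzyme concentration, keeping the gel substrate below Km, since the methods otherwise measure different things.

If compression persists, tethering may be restricting access to the site, so lengthen the linker or move the tag. Failing that, digest in solution, quench at intervals, and use the sensor to measure the remaining intact substrate against standards.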